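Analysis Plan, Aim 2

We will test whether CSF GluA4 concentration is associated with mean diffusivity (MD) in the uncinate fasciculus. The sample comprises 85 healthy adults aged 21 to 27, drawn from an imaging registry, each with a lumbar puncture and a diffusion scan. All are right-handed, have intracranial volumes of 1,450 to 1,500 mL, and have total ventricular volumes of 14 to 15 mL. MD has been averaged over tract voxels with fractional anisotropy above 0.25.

Where ventricles differ widely in size, as in older samples, larger ones may both dilute CSF proteins and inflate measured MD, so models need refitting with head-size-adjusted ventricular volume. These participants have practically identical ventricular and intracranial volumes, which leaves too little variation to generate an association that way.

We will therefore fit the standard model, MD ~ GluA4 + age + sex, without a ventricular term. After checking residuals and influential observations, we will report the GluA4 coefficient with its 95% confidence interval and interpret it as a cross-sectional association.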